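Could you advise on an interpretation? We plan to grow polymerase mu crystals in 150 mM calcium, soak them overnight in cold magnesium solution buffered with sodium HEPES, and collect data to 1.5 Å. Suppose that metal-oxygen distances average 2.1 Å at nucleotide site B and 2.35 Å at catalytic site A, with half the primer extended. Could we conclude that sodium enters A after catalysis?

Coordinate error is the obvious worry, but 1.5 Å data should distinguish those distances. I am less sure of your candidates, which all come from the last solution. An earlier occupant can persist at one site while its neighbour exchanges, and product records the whole incubation, whereas occupancy records its end.

Your earlier occupant is calcium, which shares sodium's distances of 2.3-2.5 Å. You could therefore report an ion arriving when another had simply stayed.

In polymerase lambda, calcium can still fill about 70-80% of A after a day in cold magnesium, despite full exchange at B and substantial product. Nobody knows why, and for mu it is only a suspicion. Test it by refining A from 0.7 calcium and 0.3 magnesium, with the sum at most one and B-factors near those of the ligands. Then calculate an anomalous map. Accept sodium only if it leaves no excess density and A lacks an anomalous peak while sulfur or phosphorus shows one.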